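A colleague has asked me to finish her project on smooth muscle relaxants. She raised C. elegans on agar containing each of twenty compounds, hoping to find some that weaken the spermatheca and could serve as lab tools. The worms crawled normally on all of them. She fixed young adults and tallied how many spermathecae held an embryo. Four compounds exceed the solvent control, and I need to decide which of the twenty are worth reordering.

I will reorder the four. What bothers me about the other sixteen is that the animals were moving right up to fixation. If bending helps force embryos onward, a compound could weaken the spermatheca without changing the tally. Normal counts can conceal transit failure after gene knockdown, although the evidence is sparse and the mechanism is a guess. For drugs, I have to check directly.

Before rejecting a compound, I will watch treated young adults ovulate while immobilized with 0.05 µm polystyrene beads on 5% agarose. Each recording will cover the first ovulation at one frame per second, ending at exit or 30 minutes. Solvent controls get the same mount and should nearly all succeed.

Five animals will usually expose a defect affecting most transits, and any abnormality takes me to at least ten. I will keep stalled embryos in the data as failures, apply Fisher's exact test, and compare transit times. A compound is rejected at this dose only if tally and movies are both normal. If only the movies are abnormal, I will write "impairs transit under immobilization."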